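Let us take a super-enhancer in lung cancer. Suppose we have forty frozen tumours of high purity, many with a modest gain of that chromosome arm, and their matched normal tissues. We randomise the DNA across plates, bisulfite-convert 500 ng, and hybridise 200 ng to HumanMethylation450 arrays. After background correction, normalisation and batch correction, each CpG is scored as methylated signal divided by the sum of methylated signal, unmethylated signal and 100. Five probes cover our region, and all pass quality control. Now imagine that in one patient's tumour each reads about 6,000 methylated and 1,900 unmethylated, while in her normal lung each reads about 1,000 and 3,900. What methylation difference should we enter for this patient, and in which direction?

The array scores each CpG as a proportion, so extra copies of a region raise both signals together and largely cancel. Could the arm gain still mislead us? If it favoured one of two oppositely methylated alleles, a third copy would move the score from roughly 0.50 to 0.67 or 0.33, far less than the change here. Our signals are also bright enough that the added 100 hardly matters. We therefore calculate 6,000/8,000 = 0.75 for the tumour and 1,000/5,000 = 0.20 for normal lung. With all five probes agreeing, we enter **+0.55, or 55 percentage points of hypermethylation in the tumour**.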